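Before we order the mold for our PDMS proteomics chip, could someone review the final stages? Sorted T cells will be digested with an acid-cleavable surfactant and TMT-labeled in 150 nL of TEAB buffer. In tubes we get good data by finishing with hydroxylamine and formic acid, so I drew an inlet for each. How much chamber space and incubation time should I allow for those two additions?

Allow 400 nL in total and about two hours, and use that first inlet for Tris. Your tube results cannot reveal a problem that arises in PDMS: hydroxylamine followed by formic acid can cause bubbling and channel darkening, which suggests polymer damage. At your scale, a bubble can displace the sample or block its exit.

After labeling, deliver 50 nL of 200 mM Tris, pH 8, for 50 mM final. Give it 60 minutes on a shaker to consume the unreacted tag. The familiar 15 minutes could be over before the chamber has even mixed.

Follow with 200 nL of 10% formic acid, giving 5%, and hold at 40 °C for 55 minutes to cleave your surfactant. Then pool and clean up on C18.

You can keep the TEAB. Although bicarbonate looks like the obvious gas source, changing to Tris prevents the problem in that same buffer.

Experience with this is limited to one platform, so image a reagent-only run on your first casting. If it bubbles or darkens, omit the quencher and TEAB in turn to locate the cause.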